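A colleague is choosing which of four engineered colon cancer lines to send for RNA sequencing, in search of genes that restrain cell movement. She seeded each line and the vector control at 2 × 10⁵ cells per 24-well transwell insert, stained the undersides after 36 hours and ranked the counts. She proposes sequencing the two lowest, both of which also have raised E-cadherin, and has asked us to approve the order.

Hold the order until the ranking has been repeated with sparse seeding and early fixation. Her inoculum covers roughly the whole membrane, where adhesive cells can hold one another on top. A sticky line can rank last even if its individual cells move faster, so she could end up sequencing for the wrong trait.

Seed every line at about 2 × 10⁴ cells per insert, with 2 × 10⁵ alongside. Pilot 4, 8 and 16 hours, staying below the doubling time, and inspect the upper surfaces before swabbing. Take the earliest countable time at which the sparse cells remain mostly single in every line. If counts are low, score whole membranes and add inserts before adding cells or hours.

Divide each line's count by the control count at the same density and time. If the ratios agree across densities, crowding is unlikely to explain the ranking. If they shift, report both sets and choose lines from the sparse results. Evidence for outright reversal is limited, so her choices may survive this check.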